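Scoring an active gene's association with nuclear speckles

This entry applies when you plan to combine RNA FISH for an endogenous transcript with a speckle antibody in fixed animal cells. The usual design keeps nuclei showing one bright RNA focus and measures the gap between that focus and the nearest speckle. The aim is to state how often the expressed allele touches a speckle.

A quick count may credit the allele with associations that belong only to its RNA. One tidy focus can be far from its gene: in fetal pig muscle, about three quarters of single H19 spots are away from both loci. My bet is that the RNA drifts off and pools elsewhere, though I wouldn't rule out stray probe binding or shifts during preparation.

To see whether your transcript is affected, follow RNA FISH with DNA FISH for its locus in 50–100 nuclei. Run a transcript known to stay at its gene alongside it, and give one slide 200 µg/ml RNase for 1 h at 37 °C before hybridization. Measure from each focus to the nearest allele, centre to centre in 3D, using a cutoff such as 1 µm. Your foci should vanish with RNase and adjoin an allele about as often as the reference's.

If many are distant, don't assume the closest allele made them. My first try would be an intron-only probe or a closely linked transcript, checked the same way. Score speckle contact from the DNA once a tag passes, and describe only the RNA's location until then.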